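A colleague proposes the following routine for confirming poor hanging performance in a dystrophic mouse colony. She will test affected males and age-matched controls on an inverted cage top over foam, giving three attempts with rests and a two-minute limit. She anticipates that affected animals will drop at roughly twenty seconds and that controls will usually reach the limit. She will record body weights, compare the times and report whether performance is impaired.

This plan is adequate for its purpose. My main check on any cage-top proposal is whether it will use similar hang times to declare animals unimpaired. That inference fails in Atp1a3 +/D801Y mice on C57BL/6NCrl, whose grid times resemble those of wild types although they come off a thin rod much sooner. Where times fail to separate the groups, I ask for the animals' holds to be scored and for a rod test on the same mice.

Here the affected males are expected to fall at about twenty seconds against a control time near two minutes. A separation that clear demonstrates impaired performance by itself. Stopping the controls at the limit can only understate the gap, and a second apparatus would add handling without altering her conclusion. She also claims only a difference in performance, so she has no need to identify its cause.

I would make the ordinary requests that she code the cages, decide beforehand how to summarize the three attempts, and mark which times were capped. She should proceed with the cage-top test as proposed.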